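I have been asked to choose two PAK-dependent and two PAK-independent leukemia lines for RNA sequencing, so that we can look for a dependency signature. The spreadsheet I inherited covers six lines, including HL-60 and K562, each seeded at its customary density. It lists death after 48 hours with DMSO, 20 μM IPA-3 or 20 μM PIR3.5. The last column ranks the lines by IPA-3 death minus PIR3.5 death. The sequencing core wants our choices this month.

The signature will only be as good as these labels, and I cannot trust that last column. PIR3.5 can be much more lethal than IPA-3 in particular lines, so a low rank could just mean sensitivity to the control. It could also mean that little IPA-3 accumulated.

First, I will validate PIR3.5 in every line, running vehicle and both compounds at 5, 10 and 20 μM for 48 hours at one fixed density. I expect the top PIR3.5 dose to kill most HL-60 cells, although the evidence is narrow and the cause unknown, so my own plates must decide.

Wherever PIR3.5 stays near vehicle, it argues against shared redox toxicity without proving specificity. Wherever it kills substantially, I will report that and abandon the subtraction. Such a line stays unclassified for now, since a failed control cannot tell me whether IPA-3 acts on or off target.

Next comes exposure, because the sparser cultures may have accumulated more drug per cell. IPA-3 fluoresces, so after one hour I will run unstained cells on the cytometer, exciting at 405 nm and collecting at 450 nm. Relative concentration is (treated mean fluorescence − untreated mean fluorescence) / cell diameter³. Using propidium iodide for viability keeps that channel clear. A surviving line with low exposure cannot be labeled independent.

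At two hours, before dying cells lose total PAK, I will blot phospho-PAK2 Ser141 and phospho-cofilin Ser3 with their total proteins. Phospho-stathmin Ser16 is unlikely to respond in these cells. Dephosphorylation and death should occur over similar doses, with midpoints from about 5 to beyond 20 μM, though agreement is only indirect support.

Finally, I will test candidates with an unrelated PAK inhibitor and genetic depletion, judging both by residual phospho-PAK. Most of the protein can disappear while most activity persists. I will label a line dependent only if comparable, independent suppression reproduces the death, and provisionally independent only if it survives strong, verified suppression. Then we can sequence.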